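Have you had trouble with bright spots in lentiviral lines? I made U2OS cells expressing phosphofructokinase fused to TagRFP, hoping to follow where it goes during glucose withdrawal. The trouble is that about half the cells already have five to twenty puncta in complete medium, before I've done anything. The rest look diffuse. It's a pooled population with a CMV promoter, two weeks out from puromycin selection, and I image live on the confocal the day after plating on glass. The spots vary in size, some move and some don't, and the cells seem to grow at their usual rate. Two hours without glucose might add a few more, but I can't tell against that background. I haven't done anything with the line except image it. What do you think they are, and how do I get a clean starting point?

My best bet is that most are lysosomes containing TagRFP. Red fluorescent proteins delivered there by autophagy resist acid and proteolysis, so they accumulate in stable lines. Next likeliest are aggregates or condensates driven by the tag and high expression, since TagRFP tends to dimerize and can crosslink PFK tetramers. Some could be real assemblies, particularly if your isoform is PFKL, which forms filaments.

To distinguish them, add 50 nM LysoTracker Deep Red for 30 minutes and image live. Spots that overlap and move with the dye are lysosomal. In the same images, plot the remaining puncta per cell against diffuse cytoplasmic intensity. If they appear only above a certain brightness, overexpression is likely. A blot with an antibody that recognizes TagRFP will reveal cleaved tag, and a PFK blot will compare the fusion with endogenous levels.

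For either artefact, I would remake the fusion with mEGFP, which is monomeric and quenched in lysosomes. Use a weaker promoter such as PGK, transduce at an MOI below 0.3, and sort a dim pool with expression at or below endogenous levels. Doxycycline induction for 24 hours is a good alternative if you need red, as it limits accumulation. If spots persist, try the other terminus, then an endogenous knock-in. Sorting the dimmest quarter of your existing pool is a reasonable stopgap if puncta track brightness.

Meanwhile, you can pilot the experiment by following the same initially diffuse cells, taking short z-stacks every 10 minutes through two hours of withdrawal and an hour of glucose restoration. Use dialysed serum in both conditions, since ordinary serum supplies glucose, and include a mock medium change. Starvation can also alter autophagy and lysosome position, so count the spots that are LysoTracker negative and check that they dissolve on refeeding. Confirm any response by staining endogenous PFK in parental cells.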